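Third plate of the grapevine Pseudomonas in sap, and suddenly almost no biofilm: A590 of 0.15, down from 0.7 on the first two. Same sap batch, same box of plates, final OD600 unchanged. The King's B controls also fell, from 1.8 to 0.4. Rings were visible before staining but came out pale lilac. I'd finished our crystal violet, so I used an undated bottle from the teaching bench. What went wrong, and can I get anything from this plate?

The teaching bench stain is almost certainly the culprit. Growth was unchanged, the rings were there, and both media fell to about 22% of their usual readings, which points to weak staining. The bottle is probably more dilute than yours, or its dye has precipitated or degraded.

You may be able to rescue the plate, because the rings often survive elution:

1. Make fresh 0.1% crystal violet (0.1 g in 100 mL water), or your usual concentration if different. Dissolve it fully and filter it.

2. Dilute the fresh and suspect stains 1:200 in water and read both at 590 nm. A much lower reading from the teaching bottle confirms the diagnosis in minutes.

3. Save your original readings, empty the wells, rinse gently with water and let them dry.

4. Restain for 15 minutes, including the blanks, with enough volume to cover the rings (125 µL for a 100 µL culture).

5. Rinse, dry, elute in your usual solvent and read again.

If the King's B controls return to around 1.8, the sap values are useful supporting evidence, labelled as restained. I'd still keep them out of the pooled data and run a replacement, since elution and extra washing can remove biomass.

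If the plate has been discarded, you still have the comparison within it. Sap gave about 38% of the King's B signal, against 39% before, which suggests that the biology hasn't changed. Recalculate that after blank subtraction if you haven't already, as the blank matters a lot at 0.15, and don't scale the readings up to match the earlier plates.

Should the two stains prove equally strong, stain spare King's B biofilms with each and process them together using fresh rinse water and eluent. If only the teaching stain gives pale rings, its formulation is at fault. If both work, suspect a short staining time or prolonged rinse on plate three.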